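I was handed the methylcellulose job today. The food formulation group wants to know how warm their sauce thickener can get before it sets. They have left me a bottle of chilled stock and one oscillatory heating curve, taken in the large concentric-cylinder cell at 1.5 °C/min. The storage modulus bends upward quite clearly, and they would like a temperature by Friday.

Copying down that bend could give them a shifted temperature and mistake early association for setting. If the sensor trails the liquid, the number could even be too low. That mechanism is unproven and experience varies, so I need to test our cell with this material. I'll load new stock for ramps at 0.2, 0.5, 1 and 2 °C/min, see which way the bend travels, and use only slow runs that agree. I'll label it pre-gel unless constant-temperature sweeps show that tan δ is already flat across frequency there.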